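Dear colleague,

Cells that lack one supply can look as though they lack an ability. Retinal pigment cells in bare saline show no change in their nitric oxide signal under red light, but with pyruvate the signal rises, possibly through its effect on respiration. Someone adjusting only the lamp would be working on the wrong thing. This brings me to your project.

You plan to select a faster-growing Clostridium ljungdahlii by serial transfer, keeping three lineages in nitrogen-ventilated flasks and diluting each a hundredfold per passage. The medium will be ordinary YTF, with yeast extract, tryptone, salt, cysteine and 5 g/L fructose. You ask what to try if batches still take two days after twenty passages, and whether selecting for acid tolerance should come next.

Each option works on the organism while assuming that its food is adequate. If the food sets the limit, pressing harder on the cells may achieve little. Selection is your lamp and YTF your saline, except that your cells have fuel already, so the missing item lies elsewhere. You could spend months pursuing a speed that the ancestor already possesses, or selecting for thrift without knowing it.

The analogy cannot name that item, but it is known to be iron. Ordinary YTF holds too little for this species, even though cultures grow consistently and use all their fructose. Before your first transfer, grow the ancestor from a starting OD of 0.1 (your hundredfold dilutions will take longer), with and without 20 µM iron(II), supplied as 8 mg/L ammonium iron(II) sulfate hexahydrate. Without it, expect the metabolic rate to flatten while sugar remains. With it, the plateau should vanish and the batch should take about one day, reaching OD 2 instead of 1.2. Once you have confirmed that, put iron in every passage and judge your lineages against the supplemented ancestor.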